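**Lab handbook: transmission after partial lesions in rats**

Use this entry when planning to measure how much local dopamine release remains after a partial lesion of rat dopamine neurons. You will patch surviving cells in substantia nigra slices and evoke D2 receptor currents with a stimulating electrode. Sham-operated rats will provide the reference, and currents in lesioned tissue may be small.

Most people would divide the lesion mean by the sham mean. However, in nigral slices from mice lacking Munc13 release proteins in dopamine neurons, the α2 adrenergic agonist UK14,304 reversibly removes about half the evoked current, against a sixth in controls. Whether lesioned rats behave similarly is unsettled. If they do, the ratio would conceal a large component of uncertain origin.

1. Average three stable baseline peaks in several cells from each group, because shams need their own estimate.
2. Apply 1 µM UK14,304 for eight minutes and average three steady peaks. This measures the drug-resistant current.
3. Change to the α2 antagonist idazoxan, 1 µM for eight minutes, and average three more. Recovery distinguishes inhibition from rundown.
4. If nothing falls, keep the ordinary ratio, since there is no sensitive component to report.
5. If the fall persists, run a vehicle control, because the recording may be deteriorating.
6. If it reverses, tabulate baseline and drug-resistant amplitudes for both groups and name the difference α2-sensitive.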